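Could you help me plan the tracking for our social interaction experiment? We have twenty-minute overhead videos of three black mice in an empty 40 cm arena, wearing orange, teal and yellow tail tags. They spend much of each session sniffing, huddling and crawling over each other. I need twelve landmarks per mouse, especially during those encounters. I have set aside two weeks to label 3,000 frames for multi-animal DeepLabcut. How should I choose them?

Change the project type before choosing frames. Multi-animal mode loses keypoints and swaps identities as it tries to sort touching bodies into individuals, and thousands of labels do little to cure that. Your tags let you use single-animal mode, which returns every named point and can get more of them right in a huddle.

1. Start a project with `multianimal=False`.
2. List 36 body parts, such as `orange_nose`, `teal_nose` and `yellow_nose`. Keep skeleton links within each mouse.
3. Label all three mice by tag in each frame, choosing plenty of encounters.
4. Add about 200 frames per round until held-out accuracy stops rising.
5. Score crowded and uncrowded held-out scenes separately. Divide the points with the right mouse, landmark and location by all hand-labeled points. Dividing by predicted points would hide the missing ones.

This mode can produce more misplaced points and confused landmarks, so count those separately from identity errors, and flag sudden jumps and impossible body lengths. If a mouse is ever lifted out, delete its coordinates for that interval, since it will still receive predictions.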